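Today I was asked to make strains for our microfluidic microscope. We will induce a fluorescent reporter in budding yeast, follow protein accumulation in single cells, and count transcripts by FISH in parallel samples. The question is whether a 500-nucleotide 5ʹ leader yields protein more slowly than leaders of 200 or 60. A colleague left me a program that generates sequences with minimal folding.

That program worries me. Avoiding pairs can favor cytosine-rich repressive motifs, and my longest leader would collect the most. Imaging cannot tell their effect from a distance penalty.

I'll make it reject those motifs and upstream start codons anywhere in the assembled leader. Rejecting side-by-side cytosines would cover the motifs, though that rule is unproven. I'll also vary only the middle, preserving 45 cap-end bases and the start context.

My rough, thinly supported expectation is half the synthesis per transcript at 500. Anything far lower calls for a same-length redesign before I blame scanning.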